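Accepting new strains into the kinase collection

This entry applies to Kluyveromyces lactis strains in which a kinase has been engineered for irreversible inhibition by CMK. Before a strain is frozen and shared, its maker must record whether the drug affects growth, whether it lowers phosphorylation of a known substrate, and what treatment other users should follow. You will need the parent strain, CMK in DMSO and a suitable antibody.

An overnight growth curve and one late blot could lead you to discard a good strain. In one Saccharomyces cerevisiae background, CMK inhibition of sensitized Bur1, Ctk1 and Kin28 wears off in liquid within roughly one cell cycle. Laboratories have had mixed results, and the effect is not established in K. lactis, so test each strain, using the S. cerevisiae doses as starting points.

1. Spot threefold dilutions of the strain and its parent on YPD with 10 µM CMK and on YPD with matching DMSO. Look for poor growth confined to the engineered strain on drug. In S. cerevisiae, agar keeps sensitized Bur1 cells blocked for days, although they grow in liquid CMK.

2. Examine colony size as well. Inhibiting a nonessential kinase may only make colonies smaller.

3. Grow both strains in liquid with and without CMK. Adopt whichever growth format separates them, and do not reject a strain on liquid growth alone.

4. Add 20 µM CMK to both strains at the density users will work with. Blot a phosphorylation that requires the kinase at 0, 15, 60 and 90 minutes. This step matters most, because the early sample catches inhibition that the later ones can miss.

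5. Interpret the blot against the parent. A drop that persists means one dose covers that period. A drop that reverses means users must sample earlier, though it does not reveal why activity returned. If there is no drop, check the allele, CMK stock and readout.

6. If users need longer inhibition, try fresh drug every 20–30 minutes in both strains. Repeat the blot, because experience that redosing strengthens growth arrest does not establish that it keeps phosphorylation low.

7. Write the growth assay, cell density, dosing schedule and verified sampling window on the strain record, and release the strain for use under those conditions.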